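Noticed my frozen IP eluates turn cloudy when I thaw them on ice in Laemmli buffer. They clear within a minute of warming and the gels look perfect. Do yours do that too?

I don't have samples of my own, but that's completely normal for Laemmli buffer. SDS comes out of solution in the cold and redissolves on warming, especially when the sample contains potassium or plenty of salt. With eluates that clear in a minute and perfect gels, there's nothing to fix.

You can skip the ice altogether:

1. Thaw at room temperature, or for a couple of minutes at 37°C.
2. Mix once clear, then spin briefly at room temperature.
3. Leave them on the bench while you load.

Just avoid pipetting or spinning them while cloudy, since protein can settle with the SDS and make your loading uneven.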